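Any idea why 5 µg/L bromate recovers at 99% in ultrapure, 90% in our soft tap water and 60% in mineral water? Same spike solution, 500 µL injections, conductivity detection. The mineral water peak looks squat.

The mineral water is almost certainly overloading the column. At 500 µL, its bicarbonate, chloride and sulfate act as an eluent within the sample plug, spreading the weakly retained bromate. The squat peak then loses area into the baseline or the neighbouring chloride, and your tap water shows a milder version.

To confirm it, dilute the mineral water fivefold, spike to 5 µg/L after dilution, and run it with an unspiked portion. The shape and recovery should largely return.

I'd try the fixes in this order:

- Quantify by area and check the integration limits, since height falls as the peak broadens.
- Inject 200 to 250 µL and recalibrate, if you can spare the sensitivity.
- Use Ag then H cartridges to remove chloride and convert bicarbonate to CO2, which you can sparge off with helium or nitrogen for about five minutes. Put a Ba cartridge first if sulfate is high, and take a blank and a spike through the same treatment.
- Move to a high-capacity column such as an AS19 with a hydroxide gradient starting near 10 mM, if you aren't already using one.

For a few samples, standard addition will do, provided the peak is resolved from chloride. If recovery stays outside about 80 to 120%, use post-column reaction with UV detection or IC-ICP-MS.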